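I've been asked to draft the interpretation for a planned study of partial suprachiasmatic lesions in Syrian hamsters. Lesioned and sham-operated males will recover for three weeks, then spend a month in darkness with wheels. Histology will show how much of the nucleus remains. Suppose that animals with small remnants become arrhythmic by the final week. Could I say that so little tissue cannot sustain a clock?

Readers will ask about the general effects of surgery, but the shams account for those.

My own hesitation is that one output would be speaking for an entire damaged pacemaker. When timing signals are weak, a rhythm can drop out of one record and linger in another. If running drops out first here, I'll overestimate how much tissue a clock needs.

Mice without Bmal1 in vasopressin neurons give me reason to wonder. They tend to retain faint home-cage rhythms, although their wheel rhythms can disappear after 10–20 dark days. Results differ among labs and the cause is open, so lesioned hamsters need their own check.

I won't treat wheels as the most sensitive test merely because healthy hamsters run so precisely. I'll request temperature loggers, plus a lesioned group without wheels, and score the first and last weeks separately. Shams must pass in both, and lesioned animals must run enough to judge. If temperature still cycles, I'll report a loss specific to running. If everything goes flat, I'll ask for in vivo recording from the remnant before saying that it has stopped.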